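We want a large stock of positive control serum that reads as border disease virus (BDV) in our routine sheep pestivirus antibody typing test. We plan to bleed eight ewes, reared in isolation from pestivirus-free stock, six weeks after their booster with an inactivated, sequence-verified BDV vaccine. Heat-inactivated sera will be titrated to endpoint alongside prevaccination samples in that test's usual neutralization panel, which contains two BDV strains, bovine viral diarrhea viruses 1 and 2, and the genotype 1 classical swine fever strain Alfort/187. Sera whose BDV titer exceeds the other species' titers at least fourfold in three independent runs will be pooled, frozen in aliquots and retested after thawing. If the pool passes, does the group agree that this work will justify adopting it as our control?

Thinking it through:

A typing control has to give a clear, repeatable BDV reading in our own test, so we should consider whether anything could produce that reading falsely or let it slip later. Earlier exposure to another pestivirus would broaden the antibody response, but these ewes come from clean stock, were reared in isolation and have prevaccination sera titrated alongside. That leaves little room for an unnoticed history.

Vaccination can also raise antibodies to cell and medium components, which the prevaccination samples would lack. If those interfered with the cultures, we would expect toxicity or general inhibition, mostly at low dilutions. Such a background would tend to narrow the gap between viruses, making a serum more likely to fail. Any stray bovine pestivirus antigen in the vaccine would push the same way, by raising the competing titers. Neither is a likely route to a false pass.

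Cross-neutralization deserves a thought, because pestiviruses share antigens and a sequence identity does not guarantee a particular serological profile. Some sheep pestiviruses induce substantial titers against classical swine fever virus. Here, though, we measure that directly against Alfort/187, along with both bovine species. A fourfold gap is only two doubling dilutions and could arise once by chance, but is unlikely to do so in three independent runs. Other swine fever strains might give different ratios, yet the control will be used with this very panel.

Finally, an inactivated vaccine may give lower titers than infection and little antibody to nonstructural proteins. Neutralization depends mainly on antibodies to the envelope protein E2, so the missing specificities do not matter, and weak sera will simply fail selection. Any loss through pooling or freezing will show when we retest the thawed material, which is exactly what we will use at the bench.

Yes, we can agree with good confidence. If the pool passes, this work justifies adopting it as the BDV positive control for our routine test, and we should go ahead as planned.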